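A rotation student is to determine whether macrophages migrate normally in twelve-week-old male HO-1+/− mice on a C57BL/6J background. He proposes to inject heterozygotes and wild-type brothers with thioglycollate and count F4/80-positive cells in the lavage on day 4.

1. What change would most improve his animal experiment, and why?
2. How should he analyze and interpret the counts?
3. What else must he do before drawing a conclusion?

1. He should split each genotype on day 4 and challenge half with LPS. The sequence is 1 mL of 4% thioglycollate intraperitoneally, followed four days later by either 1.25 µg LPS in 250 µL or PBS alone by the same route. Four hours after that, he lavages and counts F4/80-positive cells. His original proposal would give comparable numbers in the two genotypes, although HO-1+/− macrophages are less motile. The challenge brings out a difference, because it removes a substantial share of the recoverable cells in wild types and causes no clear loss in heterozygotes.

2. He should calculate the PBS mean minus the LPS mean within each genotype, and then test the difference between those two values. The interaction term of a two-way analysis of variance does this. Finding significance in the wild types alone would not demonstrate that the genotypes differ.

He can describe the expected pattern as a reduced fall after LPS. Sluggish emigration is a plausible cause that these counts cannot prove, since heterozygous cells might simply stick less or die less in response to LPS. Similarly, he may suggest that slow entry and slow exit balance in the PBS animals, but only as one possibility. Thioglycollate might just be too strong a stimulus for a partial defect to register.

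3. He must run a transwell, however the lavages turn out. Macrophages elicited with 3 mL of 3% thioglycollate are suitable, provided that they have not been exposed to LPS. After adherence purification, he loads 100,000 live cells of either genotype in serum-free medium with 0.5% BSA above 5 µm pores. Some lower wells get 10 ng/mL MCP-1 and others get none. At 18 hours he counts the underside, expecting fewer heterozygous cells under both conditions. He should rest his statement about motility on this assay and present the LPS comparison alongside it.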